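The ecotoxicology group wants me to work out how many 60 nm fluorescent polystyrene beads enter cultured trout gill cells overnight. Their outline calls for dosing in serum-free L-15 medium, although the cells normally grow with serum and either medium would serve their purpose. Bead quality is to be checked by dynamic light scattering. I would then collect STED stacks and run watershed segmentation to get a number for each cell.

The weak point is that all my evidence of dispersion would come from a cuvette. Silica can pass that test in serum-free medium and still lie on A549 cells in clumps micrometres wide. Such clumps saturate the STED detector, and turning down the excitation loses the single particles. Watershed fails too, as merged signals have no intensity dips to cut along. In that system, 10% fetal bovine serum gives countable spots.

Whether polystyrene on gill cells does the same is something I need to see for myself. I will make fresh dispersions at a modest dose in L-15 with and without 10% serum, expose cells for the full overnight period, and image both sets with the same low-power confocal settings. I am looking for separate spots that do not saturate. Should the serum dishes show clumps as well, fewer beads might help, and I would image again to find out.

My results will be objects per cell in the named medium, since a spot can contain several beads. I will plan on serum and start STED when the cell images pass.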